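A poor yield of nuclei from frozen shrimp digestive gland looks like incomplete release, and seems to call for more detergent. Yet thawing in buffer already frees the nuclei. Detergent can then ruin them, probably by attacking them directly, so stronger treatment is the wrong response.

Something similar happens when transfer RNA is captured on beads and digested there in a small volume. Once there are enough beads to hold the capture probe, adding more can sharply reduce the signal, possibly by hindering digestion. In both cases, the benefit of a treatment runs out while its capacity for harm remains.

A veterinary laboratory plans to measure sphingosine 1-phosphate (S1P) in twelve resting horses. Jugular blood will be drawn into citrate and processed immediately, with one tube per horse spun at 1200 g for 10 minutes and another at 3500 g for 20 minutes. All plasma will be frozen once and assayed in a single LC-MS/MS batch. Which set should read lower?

The second protocol intensifies a step that may already be complete, leaving room only for side effects. Clearing platelets, which store S1P, corresponds to freeing nuclei or capturing RNA. Further compression of erythrocytes, which also store it, corresponds to the surplus detergent or beads. If the harder spin adds S1P, treating it as the cleaner standard would overstate the horses' baseline. The match has a limit, however: thawing releases the shrimp nuclei, whereas a moderate spin cannot be assumed to clear platelets.

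In human citrate plasma, S1P can fall to a minimum at 1000–2000 g for 10 minutes, then rise slightly at 2000 g or more for 20 minutes. Erythrocyte release is an unproven explanation, laboratories obtain mixed results, and the pattern can only be suspected in horses. Count platelets in both sets before freezing, and calculate each horse's S1P ratio. If both are depleted, tentatively expect the 1200 g set to read somewhat lower. If it retains many platelets, it may read higher, and the separated plasma should be re-spun at 15,000 g for 10 minutes before freezing.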